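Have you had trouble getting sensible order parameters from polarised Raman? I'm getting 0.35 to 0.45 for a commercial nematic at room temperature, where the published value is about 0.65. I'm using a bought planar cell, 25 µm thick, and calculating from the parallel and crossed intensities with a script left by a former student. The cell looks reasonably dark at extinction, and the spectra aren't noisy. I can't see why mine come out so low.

Low values are a common problem with this measurement, and my first suspect is polarisation scrambling in the thick, birefringent cell. A 25 µm layer has several waves of retardation, and a high NA objective plus director fluctuations leak strong parallel signal into the weak crossed channel. That lowers the apparent order even when the spectra look lovely.

I'd check these in order:

1. Test the optics by repeating with a 10x or 20x objective, NA 0.4 or less, and then comparing a focus just inside the liquid crystal with a deeper one. If the value rises at low NA or shallow focus, you've found it. A 5 to 10 µm cell will help.

2. Measure the instrument's polarisation bias, since gratings and dichroics can treat the two channels very differently. A depolarised band of an isotropic liquid, such as cyclohexane near 1028 or 1267 cm⁻¹, should give a crossed/parallel ratio of 0.75. Correct by that factor, and check that the polarised 801 band nearly disappears when crossed.

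3. Find out what the script assumes. One parallel and crossed pair can't determine P2, P4 and the Raman tensor ratio together. You need pairs with the director along and across the laser polarisation, plus the tensor ratio, usually estimated from the isotropic phase. Check that it corrects for birefringence, and feed it synthetic intensities for a known order parameter.

4. Check the band and the alignment. Use a long-axis mode, such as the ring stretch near 1600 or the nitrile near 2225 cm⁻¹, and rotate the cell to minimise the crossed signal, since a few degrees matter. Also halve the laser power to exclude heating.

If it's still low, record both channels every 10° through 180° and fit the full curves. For an independent check, get the birefringence from the cell's transmission spectrum between crossed polars. If that matches the datasheet, the sample is fine and the fault is in the Raman measurement or analysis.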